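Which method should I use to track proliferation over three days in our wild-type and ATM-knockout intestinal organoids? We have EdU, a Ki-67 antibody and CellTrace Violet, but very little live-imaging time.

Use EdU on parallel wells at 0, 24, 48 and 72 hours. Pulse with 10 µM for one hour, dissociate, fix, click and run flow cytometry with a DNA stain. Use three wells per genotype per time point, matching seeding and time since feeding.

Count cells per well too, because ATM loss could alter survival without changing the S-phase fraction. Pulse only just before harvest, since prolonged EdU causes DNA damage that may affect the knockout differently.

- Whole-mount EdU is better if you want to see where the dividing cells sit, and can be imaged later.
- Ki-67 is a useful co-stain for the cycling fraction, but says little about speed.
- I'd skip CellTrace Violet, because even labelling requires dissociation, so you'd partly measure recovery.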